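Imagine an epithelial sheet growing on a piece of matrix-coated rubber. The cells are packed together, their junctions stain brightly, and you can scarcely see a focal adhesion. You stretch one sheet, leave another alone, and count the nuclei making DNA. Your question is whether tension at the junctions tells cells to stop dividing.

Equal counts would not settle it, because you may be pressing the accelerator and brake together. Even inconspicuous matrix contacts can activate focal adhesion kinase, or FAK, which drives proliferation. So inhibit FAK in both sheets, beginning two hours before stretch and continuing to the end. Does stretch now lower the labeled fraction? Then deplete α-catenin, keeping the inhibitor on, and see whether that drop disappears. If so, you have implicated the junctions. Different laboratories get different answers, so stain your own cells to confirm that stretch activates FAK and your inhibitor blocks it.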